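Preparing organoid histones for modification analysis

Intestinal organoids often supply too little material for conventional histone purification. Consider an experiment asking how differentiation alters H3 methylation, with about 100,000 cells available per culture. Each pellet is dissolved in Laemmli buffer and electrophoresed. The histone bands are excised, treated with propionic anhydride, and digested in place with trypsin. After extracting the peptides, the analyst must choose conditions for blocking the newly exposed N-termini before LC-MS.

Peptides recovered from gels call for a stronger phenyl isocyanate (PIC) reaction. Working in a fume hood, prepare 5% (v/v) PIC in acetonitrile immediately before use. Add 3 µl per 10 µl of buffered digest (pH 8.5) and hold at 37 °C for 90 minutes.

The one-hour, 1% treatment used for solution digests leaves appreciable material unreacted here, splitting each peptide's signal. Additional time should not be presumed to replace additional reagent. These settings reflect one laboratory's experience, so verify them on a practice band by searching with PIC as a variable modification.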